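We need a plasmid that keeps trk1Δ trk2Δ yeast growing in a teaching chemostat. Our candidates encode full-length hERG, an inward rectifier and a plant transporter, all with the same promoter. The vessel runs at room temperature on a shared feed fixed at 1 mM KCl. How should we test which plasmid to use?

Comparing unlike proteins under one condition can make the weaker ones look entirely inactive, because each needs a minimum input to give any signal. hERG can fail at 1 mM KCl yet rescue at about 5–10 mM. Results differ among laboratories, so anyone asking whether it conducts should check that range.

But that misleads only if you read no growth as no function. Your feed is fixed, and a channel needing more potassium would be useless in it, however real its activity.

Use the ordinary low-potassium test. Wash the cells, inoculate each strain and an empty-vector control into the feed at room temperature, and choose the plasmid giving the fastest reproducible growth.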